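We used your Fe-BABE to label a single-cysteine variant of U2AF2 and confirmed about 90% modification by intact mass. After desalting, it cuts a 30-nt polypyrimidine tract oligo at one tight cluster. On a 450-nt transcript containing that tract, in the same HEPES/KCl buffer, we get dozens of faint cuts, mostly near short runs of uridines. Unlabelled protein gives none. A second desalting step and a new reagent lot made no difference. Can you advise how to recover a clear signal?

Most likely, U2AF2 is binding the other uridine runs, spreading cleavage across many sites. The clean oligo result suggests that the conjugate is fine. I would try these in order:

1. Favour the strongest site. Titrate conjugate from about 10 nM to 1 µM against 20 nM RNA, then add 10 to 100 µg/ml tRNA at the lowest concentration that cuts. Avoid poly(U), which will also strip your tract. One cluster persisting as the others fade confirms secondary binding.

2. Probe in dilute nuclear extract. Its proteins probably cover weak sites, which can outweigh radical scavenging. Start with 9% (v/v) splicing-competent extract, 1 mM ATP, 20 mM creatine phosphate, 0.1 µM RNA and about 1 µM conjugate. Incubate for 30 minutes at 30°C, then cleave on ice. The gain is uncertain, and endogenous U2AF will compete, so titrate conjugate with and without extract, each against mock-labelled cysteine-free protein.

3. Supply the missing partners. U2AF2 alone discriminates poorly between tracts. If yours has a neighbouring branch point and 3′ splice site, add SF1 and U2AF1 at a slight excess over conjugate.

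4. Check whether folding hides the tract. If it stays faint throughout, heat the RNA to 90°C for two minutes without magnesium, snap cool, and add buffer. Poor RNase H cleavage with a complementary DNA oligo would support occlusion.

Include a reaction with excess unlabelled U2AF2. Cuts arising from binding should fade, whereas those from diffusing radicals should largely persist. Keep cleavage brief enough to leave at least 70% of the RNA intact.

If the pattern remains diffuse, use an 80 to 120 nt fragment centred on the tract. Where you need the whole transcript, mask the strongest competing runs with antisense oligos extending into their unique flanks.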